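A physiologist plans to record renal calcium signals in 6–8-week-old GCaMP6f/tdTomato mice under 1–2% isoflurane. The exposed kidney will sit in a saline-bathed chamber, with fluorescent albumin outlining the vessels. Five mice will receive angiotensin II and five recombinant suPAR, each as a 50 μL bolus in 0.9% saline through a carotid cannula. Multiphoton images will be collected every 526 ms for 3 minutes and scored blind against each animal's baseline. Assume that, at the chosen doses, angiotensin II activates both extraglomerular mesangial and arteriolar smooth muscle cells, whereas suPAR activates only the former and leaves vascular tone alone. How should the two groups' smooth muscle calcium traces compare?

Let's start with what the imaging needs. Intravital glomerular microscopy grew up largely in rats with glomeruli at the kidney surface, and it relies on the target lying within the roughly 100 μm that we can see clearly through renal tissue. Mouse glomeruli tend to lie deeper, but young mice like these usually offer some within reach. Depth should therefore limit our choice of fields without changing the comparison. The albumin outline helps us place smooth muscle regions along the arteriole, away from the neighbouring mesangial cells whose signal could otherwise spill in.

Next we should consider the bolus, since arteriolar muscle responds to stretch. Our 50 μL is roughly 3% of a mouse's blood volume, and it mixes into the aortic flow before reaching the kidney. It might cause a brief pressure blip, but to erase the contrast it would have to rival a vasoconstrictor dose of angiotensin II in both size and duration. That is unlikely, and both groups receive the same volume.

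We also need the cells to stay in view. Angiotensin II constricts the vessel and can shift the tissue, changing brightness without any change in calcium. Dividing GCaMP6f by the calcium-insensitive tdTomato corrects most of this, provided we follow the same cells. Sampling at about two frames per second is ample for a response lasting tens of seconds.

We should therefore expect clearly different traces. With angiotensin II, the smooth muscle green-to-red ratio should rise within seconds to tens of seconds, possibly oscillate, and then decline, with accompanying arteriolar narrowing. With suPAR, it should stay near baseline, showing its usual spontaneous fluctuations and at most a small injection blip, even while the adjacent extraglomerular mesangial cells respond.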